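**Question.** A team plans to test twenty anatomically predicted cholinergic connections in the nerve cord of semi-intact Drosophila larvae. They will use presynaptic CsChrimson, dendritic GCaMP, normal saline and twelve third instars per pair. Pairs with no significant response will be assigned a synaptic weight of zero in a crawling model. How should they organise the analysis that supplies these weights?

**Model answer.** The scheme equates the strength of a single link with a response measured through a whole network. Concurrent inhibition subtracts from such responses and can remove them altogether. The cord's inhibitory interneurons could thus turn working links into zeros, leaving the model too sparsely connected.

This masking occurs in the adult fly brain. In larvae it is a suspicion to check before any zero is assigned. Starting from adult doses, the team should treat silent preparations for 15 minutes with 150-300 µM picrotoxin plus 50 µM CGP54626, then restimulate and image the dendrites in the drugs. They should average stimulus-locked responses within each larva and compare them with drug-treated driverless controls, because disinhibition generates activity of its own. Each pair should then be entered as responsive in saline, responsive only after disinhibition, or undetermined, with none fixed at zero on silence alone.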